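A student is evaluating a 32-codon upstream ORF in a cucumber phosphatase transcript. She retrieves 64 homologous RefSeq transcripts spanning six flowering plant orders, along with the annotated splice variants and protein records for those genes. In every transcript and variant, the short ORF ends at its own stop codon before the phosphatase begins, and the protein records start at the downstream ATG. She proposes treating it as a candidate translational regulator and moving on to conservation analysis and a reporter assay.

**Question 1. Does anything suggest that she should first resolve whether this peptide belongs to the phosphatase?**

No. That concern arises when some homologous transcripts place the upstream sequence inside the main ORF. It then takes care to interpret them, since authentic regulators can be fused in something like a quarter of transcripts, and the fraction must be compared with those of known regulators. Her records all show two separate ORFs, including the splice variants. With no fusions to explain, there is no borderline score to calibrate. She can accept the annotation and proceed as proposed.

**Question 2. How should she assess conservation?**

She should align the upstream peptides and confirm that the same region is conserved in at least three orders. Next, she should choose one sequence per order, so that heavily sequenced groups do not dominate, and build a codon alignment. For each pair, she calculates Ka/Ks, the rate of nonsynonymous substitution divided by the rate of synonymous substitution. A median below 0.5 supports selection on the peptide. It gives her a reason to do the experiment, although it does not show that the peptide regulates anything.

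**Question 3. How should she test regulation and read the outcome?**

She should place the native leader ahead of a reporter and build a matching mutant in which the conserved region is frameshifted. A compensating change before the stop restores the frame, so that the peptide changes while the start and stop are preserved. After checking that no premature stop was introduced, she transfects each construct with a control reporter in independent replicates. She divides reporter activity by control activity, then divides that value by similarly normalized reporter mRNA.

Greater translation from the mutant supports sequence-dependent repression. Similar values leave the matter open, because the peptide may act only with a particular metabolite or growth condition.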